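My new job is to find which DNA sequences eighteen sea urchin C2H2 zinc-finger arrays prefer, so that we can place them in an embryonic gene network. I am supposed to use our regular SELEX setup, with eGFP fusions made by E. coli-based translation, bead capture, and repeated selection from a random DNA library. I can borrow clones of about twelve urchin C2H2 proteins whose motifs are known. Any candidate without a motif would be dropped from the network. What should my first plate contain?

Dropping candidates is the step that worries me. For human C2H2 arrays on beads, E. coli-based translation delivers a motif less than one time in five, while wheat germ extract delivers about one in two. I can't assume those odds for urchin proteins, but a similar gap would make me discard real regulators. Checking expression wouldn't protect me, since failed human preparations often glow and blot normally.

So my first plate gets the twelve known proteins, each made in both systems, in duplicate, plus eGFP alone. I'll keep the N-terminal eGFP fusions, beads and washes identical so that I can attribute a difference to the source.

The wheat germ samples need 5 µL of TNT SP6 high-yield extract per selection per cycle. Every selection gets 1 µL of Protein G Mag Sepharose Xtra slurry carrying the anti-GFP antibody ab290. I'll block beads and plate for 15 minutes in bovine serum albumin, wash, capture for an hour at room temperature, and wash once more.

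The library then binds for another hour at room temperature. My buffer will be 20 mM HEPES at pH 7, with 140 mM KCl, 5 mM NaCl, 1 mM K2HPO4, 2 mM MgSO4, 100 µM EGTA, 1 µM ZnSO4 and 0.1% Tween 20. After extensive washing and heat elution, I'll amplify, finishing with one extra cycle containing twice the primers and nucleotides. To cut single-stranded artifacts between rounds, each PCR gets 1:10 volume of 100 mM acetic acid, then 0.75 U of mung bean nuclease, and an hour at 30 °C.

If neither source recovers the expected motifs, I'll troubleshoot capture, washes and library. If wheat germ recovers clearly more, I'll move the eighteen candidates into it. Anything closer means staying with our mix, even though twelve proteins could hide a real difference. Candidates that fail will get a try in a second source, and those still blank will stay on the network list as unresolved.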